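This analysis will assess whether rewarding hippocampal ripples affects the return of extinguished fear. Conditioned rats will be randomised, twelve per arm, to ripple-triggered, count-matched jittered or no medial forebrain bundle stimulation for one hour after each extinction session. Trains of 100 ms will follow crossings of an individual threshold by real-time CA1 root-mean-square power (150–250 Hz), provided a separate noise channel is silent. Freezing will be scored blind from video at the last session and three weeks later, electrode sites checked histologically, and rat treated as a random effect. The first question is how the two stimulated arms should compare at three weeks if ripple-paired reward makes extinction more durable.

Let's start with what three weeks does to extinguished fear. The original memory survives extinction, so freezing usually returns with time. A more durable extinction memory should limit that rebound. Both stimulated arms receive the same amount of reward, so their comparison tests its timing.

We should ask whether jittered trains hit ripples often enough to erase the contrast. At roughly one ripple every one or two seconds, a randomly placed 100 ms train overlaps one perhaps 10 to 20% of the time, against nearly every time for correctly triggered trains. That could dilute the effect modestly, but should not remove it. Muscle artefacts would have to supply a large share of triggers to do similar damage, which the noise channel makes unlikely.

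We also need to distinguish durability from a head start. If triggered rats finish extinction freezing less, they could remain lower later while rebounding just as much. That would matter if the initial gap approached the final one, but we measure both time points and can see this directly.

If the hypothesis holds, we expect the ripple-triggered arm to freeze less than the jittered arm at three weeks, with a smaller rise from the last extinction session. We test that with the arm-by-time interaction, keeping rat as a random effect and reporting both sets of means. The unstimulated arm tells us whether reward without ripple timing has any effect of its own.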